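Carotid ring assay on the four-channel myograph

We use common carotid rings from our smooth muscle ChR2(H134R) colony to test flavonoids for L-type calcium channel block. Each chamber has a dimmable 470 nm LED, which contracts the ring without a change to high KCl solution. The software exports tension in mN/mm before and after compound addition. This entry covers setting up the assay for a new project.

Most newcomers turn up the LED until tension stops growing. At that brightness, even complete L-type block may barely reduce force, apparently because ChR2 admits calcium directly. Set the light by what nifedipine can abolish instead. Step 5 is the decisive one.

1. Measure irradiance at the ring position in every chamber. Add neutral density filters if output is unsteady at 0.01 mW/mm², because the useful range is likely to be very dim.
2. Record tension from about 0.01 to 7 mW/mm², placing most points below 0.2. Hold each exposure for about seven minutes, since the slow phase has a time constant near two minutes.
3. Repeat with 1 µM nifedipine to reveal the force that needs no L-type channels. Confirm that KCl contraction almost disappears, so that leftover force cannot be blamed on bad stock.
4. Fit each curve with T = Tmax/[1 + (EL50/I)^s], where I is irradiance, EL50 gives half-maximal force, and s is slope. Calculate 1 − T(nifedipine)/T(control), which is the most a pure L-type blocker can remove.
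5. Locate the highest irradiance where that fraction is at least 0.95, and operate below it. Expect modest force. Going past this limit adds tension that channel block cannot remove.
6. Verify stable intracellular pH before exceeding 0.1 mW/mm². ChR2 conducts protons and can raise pH by a couple of tenths. ChR2-negative rings expose neither this nor the calcium bypass.
7. Test flavonoids on fresh rings, reserving one chamber for nifedipine. Substantial contraction there means the light must come down.
8. Check each compound's stability in blue light, and confirm hits with calcium current recordings, because inhibiting other pathways can also lower tension.

Recalibrate whenever the vessel type, line, or rig changes. The guide values derive from aorta in a single line, and direct calcium entry rests on drug evidence alone, so your carotid curves take precedence.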